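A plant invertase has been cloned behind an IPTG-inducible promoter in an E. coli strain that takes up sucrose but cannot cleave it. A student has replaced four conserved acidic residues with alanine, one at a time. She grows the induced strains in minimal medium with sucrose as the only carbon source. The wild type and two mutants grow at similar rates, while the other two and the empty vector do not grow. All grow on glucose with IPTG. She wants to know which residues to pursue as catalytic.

Let E be the number of enzyme molecules per cell, v their turnover rate in the cell, and Q the number of reactions needed to build another cell. Doubling in time T requires EvT ≥ Q.

Define the wild type's spare capacity as S = EvT/Q. An equally abundant mutant retaining a fraction f of the activity keeps pace when fS ≥ 1. A severe defect is therefore hidden only when S is large.

That happens with products such as biotin, for which Q is a few hundred. Induction then lets very poor enzymes pass, and mutants must be scored at the lowest expression that supports the wild type.

Here sucrose supplies all the carbon, so Q is on the order of a billion. Spare capacity is correspondingly small, and a mutant with a tiny f cannot keep pace even when induced.

She can therefore read the induced cultures as they stand. The two mutants that fail identify the catalytic candidates, and the other two residues are probably not catalytic. Because instability lowers E and also stops growth, she should purify both candidates and compare them with the wild type at several matched concentrations.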